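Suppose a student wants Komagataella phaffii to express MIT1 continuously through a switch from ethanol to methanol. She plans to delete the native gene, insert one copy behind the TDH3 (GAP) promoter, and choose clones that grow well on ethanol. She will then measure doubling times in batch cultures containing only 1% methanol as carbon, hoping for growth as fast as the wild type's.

What will happen after the switch?

Growth will be slow, because one copy supplies too little activator. If lingering formaldehyde harms the cells, that could be how the shortage slows them.

Would Candida boidinii do better?

No. One GAP-driven MPP1 copy gives no growth on methanol, and three rescue it only partly. Full growth calls for one native-promoter copy.

What should she build?

She should make two-copy K. phaffii and compare two or three verified clones with wild type for several days on 1% methanol. If they lag, she should try another copy, then revert to the native promoter if necessary.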